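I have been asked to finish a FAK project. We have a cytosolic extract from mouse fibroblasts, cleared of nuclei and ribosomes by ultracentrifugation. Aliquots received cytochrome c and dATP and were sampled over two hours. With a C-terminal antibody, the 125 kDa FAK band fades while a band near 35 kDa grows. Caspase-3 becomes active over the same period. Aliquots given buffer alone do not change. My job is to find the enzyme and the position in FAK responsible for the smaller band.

Before I order mutants, is there any way this band could arise without FAK being cut? In living fibroblasts there would be. DNA damage can switch on an internal promoter that produces FRNK, a roughly 40 kDa protein identical to the end of FAK, while full-length FAK is lost separately. A C-terminal blot then looks like cleavage, and active caspases do not settle the matter. With drug-treated cells, I would first ask whether the band appears in cells lacking full-length FAK.

But our reaction began after the nuclei and ribosomes were removed. Nothing in these tubes can make new protein, and any FRNK carried over would already show at time zero. A growing band must come from existing protein, so I can treat this as proteolysis and map it as usual.

First, I will repeat the time course with and without QVD-OPh, checking that caspase activity really is blocked. If caspases are responsible, the inhibitor should preserve FAK and prevent the small band.

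Second, I will immunodeplete caspase-3, keep a mock-depleted control and add purified enzyme back. Caspase-3 activates other caspases, so I will also try it directly on purified FAK.

Third, I will enrich the fragment with the C-terminal antibody and identify its new N terminus by mass spectrometry. Gel mobility gives only a rough location. A caspase cut should normally fall just after an aspartate.

Fourth, I will change that aspartate to alanine and add equal amounts of purified, C-terminally tagged mutant or wild-type FAK to activated extract. Blotting for the tag keeps the extract's own FAK out of the comparison.

If only the wild type yields this fragment at equal caspase activity, I will assign the site. The claim will apply to this extract, since intact cells would need their own test.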